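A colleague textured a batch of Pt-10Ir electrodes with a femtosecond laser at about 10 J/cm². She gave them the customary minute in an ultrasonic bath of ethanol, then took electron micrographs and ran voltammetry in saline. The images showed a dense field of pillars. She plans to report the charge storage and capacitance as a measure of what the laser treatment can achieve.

Her values probably understate it. On this texture, one minute of sonication can break off pieces of the pillars as large as 5–10 µm, lowering charge storage and capacitance. What remains looks intact, so her images cannot reveal the loss. She should clean fresh parts with a CO₂-snow jet at about 30° to the stage, image identical spots before and after, and choose the mildest spray that clears the loose nanoparticles. Snow also removes pieces, up to 2–4 µm, but stabilizes the surface about as well and generally preserves more performance.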